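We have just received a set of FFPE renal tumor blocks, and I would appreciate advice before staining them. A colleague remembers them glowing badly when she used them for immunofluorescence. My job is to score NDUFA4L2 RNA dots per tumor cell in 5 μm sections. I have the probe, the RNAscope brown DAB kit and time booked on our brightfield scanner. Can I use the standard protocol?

Most people would begin by running the kit as written on a few control sections, and that is the right choice for you.

The glow your colleague saw matters when dots are read by fluorescence. With Opal detection, it can call for an alkaline peroxide photobleach, placed between AMP3 and the first HRP reagent because bleaching before hybridization harms staining. You will be viewing a DAB deposit in transmitted light, where autofluorescence does not interfere. A bleach would add risk without improving that measurement.

Bake and dewax the sections, then carry out the kit's peroxide block, target retrieval and protease digestion. Keep that block, since endogenous peroxidase can produce unwanted brown staining. Hybridize, complete the kit's amplification series, develop with DAB, counterstain with hematoxylin and mount.

Include PPIB on an adjacent section to confirm that the RNA is detectable, and dapB to reveal nonspecific signal. Once PPIB gives clear dots and dapB is essentially clean, stain the rest and score them as you planned.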